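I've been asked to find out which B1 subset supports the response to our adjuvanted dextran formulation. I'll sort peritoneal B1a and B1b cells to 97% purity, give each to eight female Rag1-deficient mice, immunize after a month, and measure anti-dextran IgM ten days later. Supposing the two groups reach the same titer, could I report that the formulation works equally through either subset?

I'd be naming each group for what went in, and measuring it almost six weeks later. Living populations needn't hold still that long. Cells can change their markers, or a minority can multiply, and groups that began distinct may end up overlapping.

For these cells the reported drift is lopsided: B1a recipients can acquire a B1b population, while B1b recipients stay mostly as they were. Whether that is CD5 loss or contaminant outgrowth is unsettled. If it happens in my mice, CD5-negative cells could supply the antibody in both groups, and I'd credit B1a cells with a response they weren't making. Labs differ on this, so I have to look.

Equal titers alone won't support the report, and dividing by total B cells won't help. I'll take serum and a counted peritoneal lavage from every mouse, gate B1 cells without CD5, and only then split them by CD5. Each subset's number is live lavage cells multiplied by its fraction of live cells. Then I'll plot anti-dextran IgM against B1a number and against B1b number, marking the groups and inspecting the trend within each.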